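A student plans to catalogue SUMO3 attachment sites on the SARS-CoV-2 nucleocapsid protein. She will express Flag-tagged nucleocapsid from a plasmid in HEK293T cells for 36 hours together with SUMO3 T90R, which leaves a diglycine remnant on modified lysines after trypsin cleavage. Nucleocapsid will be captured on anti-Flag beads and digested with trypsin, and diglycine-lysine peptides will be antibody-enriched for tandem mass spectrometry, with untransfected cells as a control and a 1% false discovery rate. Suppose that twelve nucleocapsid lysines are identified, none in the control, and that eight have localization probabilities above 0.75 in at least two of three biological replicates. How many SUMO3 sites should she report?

I'll start with what the mass spectrometer sees, which is a lysine carrying an extra 114 Da. SUMO3 T90R leaves that remnant after trypsin, but so do endogenous ubiquitin, NEDD8 and ISG15. I need some step that separates these origins, and I can't find one. Anti-Flag captures nucleocapsid whatever is attached to it, and the diglycine antibody enriches the remnant whatever its source.

Could the other modifiers be too scarce to matter? ISG15 is probably minor in unstimulated HEK293T cells, and NEDD8 mostly goes to cullins. Ubiquitin is different. It is abundant, and a lysine-rich protein overexpressed for 36 hours is a very likely substrate. Enrichment detects even low-occupancy sites, so ubiquitin could plausibly account for several or all of the eight. Overexpressing SUMO3 raises its contribution without removing that background.

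The untransfected control doesn't help, because it contains no nucleocapsid and would lack these peptides under either explanation. The false discovery rate supports the peptide identifications, and the localization scores and replicates support the positions, but ubiquitination would pass all of those tests equally well.

So I would have her report eight reproducibly localized diglycine-modified lysines, with four more tentative ones, and no confirmed SUMO3 sites. To assign them, she could compare nucleocapsid coexpressed with T90R against nucleocapsid coexpressed with wild-type SUMO3, which leaves no tryptic diglycine remnant. Sites strongly enriched with T90R, after normalizing to nucleocapsid, would be good SUMO3 candidates, although a lysine can carry either modifier. A more direct route is to purify His-tagged SUMO3 T90K conjugates under denaturing conditions and digest with Lys-C alone, which generates diglycine from that SUMO mutant but leaves longer remnants from ubiquitin, NEDD8 and ISG15.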